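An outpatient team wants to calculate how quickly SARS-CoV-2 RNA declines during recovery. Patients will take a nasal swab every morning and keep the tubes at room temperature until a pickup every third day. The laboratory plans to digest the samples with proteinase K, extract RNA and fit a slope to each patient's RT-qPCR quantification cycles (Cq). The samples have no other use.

If a fraction f of the RNA survives nasal RNases, Cq ideally rises by −log₂(f). Unequal waits can change f and distort the curve. Later digestion cannot restore f, so protection must begin at swabbing.

Proteinase K probably provides this by digesting RNases, and it stays active in water for around two weeks unrefrigerated. Therefore, issue tubes containing 1 mL of nuclease-free water with 0.4 mg/mL enzyme. By day three, heat them unopened at 37°C, then 75°C, for 30 minutes apiece. Evidence is slight, so confirm inactivation and that spiked nasal fluid holds its Cq.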